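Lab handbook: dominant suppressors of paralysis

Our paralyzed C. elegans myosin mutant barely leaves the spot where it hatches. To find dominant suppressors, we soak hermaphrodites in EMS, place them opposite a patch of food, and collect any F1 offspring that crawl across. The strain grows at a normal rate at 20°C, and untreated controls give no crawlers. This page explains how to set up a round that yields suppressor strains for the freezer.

1. Bleach adults, hatch the eggs overnight without food, then feed. Synchrony keeps older animals out.
2. **Give EMS at L2, about 16–24 hours after feeding, instead of the customary late L4 or young adult stage.** An ethylated guanine may take several divisions to become a mutation. Early treatment lets that happen in the parent's germline. After late treatment it can happen in the F1 embryo, producing a crawler whose germline lacks the suppressor.
3. Spread parents over many plates and collect crawlers throughout the brood. Single several per positive plate, since some will be sterile. Count one line per plate, since siblings can share a mutation, although such clusters are usually small.
4. Score each F2 brood before freezing. Heterozygotes give about three-quarters crawlers, homozygotes give only crawlers, and probable mosaics give none.
5. Divide transmitting candidates by fertile candidates. A low fraction means you should treat earlier.

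L1 and L3 are acceptable, and the evidence that L2 beats them is thin. To check, compare independent heritable lines per treated parent.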